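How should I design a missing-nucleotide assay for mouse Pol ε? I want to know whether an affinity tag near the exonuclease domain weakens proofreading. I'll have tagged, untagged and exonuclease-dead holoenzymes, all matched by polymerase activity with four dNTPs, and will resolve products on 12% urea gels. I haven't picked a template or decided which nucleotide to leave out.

Best answer: Most people would worry about unequal amounts of active enzyme, but your matching covers that.

The open choice matters more, since it determines which mistake you force. An editor can have blind spots, and a test aimed at one gives the same reading whether the editor works or not.

In human Pol ε, template C may be such a spot. With dGTP absent and the rest at 200 µM, wild type can read through about as well as exonuclease-dead enzyme, largely by adding A. The mechanism is unproven and labs report mixed results, so for mouse treat it as something to test. Choosing C alone might clear a harmful tag.

Build templates with one A, one G or one T in the overhang, and withhold the partner nucleotide. Use 200 µM of the others and a several-hundredfold excess of DNA. Pilot untagged against exonuclease-dead enzyme, including a C template for comparison, and judge the tag only where those two clearly differ.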